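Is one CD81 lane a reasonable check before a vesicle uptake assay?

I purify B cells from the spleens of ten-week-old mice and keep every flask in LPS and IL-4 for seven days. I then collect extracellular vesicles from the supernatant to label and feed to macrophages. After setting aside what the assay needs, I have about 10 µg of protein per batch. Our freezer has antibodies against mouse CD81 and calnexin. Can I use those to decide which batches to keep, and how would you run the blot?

Yes, those two antibodies will do. The case in which CD81 misleads is mouse splenic B cells grown in IL-4 alone. Their vesicles show CD9 reliably at seven days but often give no clear CD81 or CD63, so good batches can be discarded. All your flasks contain LPS, and with LPS present the CD81 band is normally strong. You have no need to buy another antibody.

Here is how I would run it.

1. Spin the supernatant at 250 × g for 5 minutes, 2,000 × g for 15 minutes and 10,000 × g for 30 minutes, keeping the liquid each time. Collect the vesicles at 118,000 × g for 70 minutes.
2. Take an equal volume of complete medium that has never held cells through the same spins. This shows any background from the serum.
3. Try the antibody on a trial batch first, as you would with any stock from the freezer. If you ever need to load less than 10 µg, find the lowest detectable amount at this stage.
4. Run about 10 µg of each batch in non-reducing SDS buffer, with B-cell lysate and the medium blank on the same gel. Tetraspanin antibodies often need intact disulfide bonds, so leave out DTT and mercaptoethanol.
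5. After transfer, stain with Ponceau to check loading, and cut the membrane at around 50 kDa. Use the lower piece for CD81, which runs in the low to mid 20 kDa range, and the upper piece for calnexin, near 90 kDa.
6. Keep batches with a distinct CD81 band above the blank and no visible calnexin. The lysate must show calnexin for that absence to count.

If a batch lacks CD81 while a known positive sample works, treat it as a real failure and prepare it again.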